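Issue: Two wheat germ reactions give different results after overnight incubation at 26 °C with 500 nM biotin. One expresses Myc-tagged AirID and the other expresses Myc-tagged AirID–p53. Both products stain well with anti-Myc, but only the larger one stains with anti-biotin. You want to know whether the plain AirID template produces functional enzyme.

Free AirID shows no detectable biotin band of its own even when active, which sets it apart from BioID and TurboID. Fusions can be labelled, possibly on the bait, so this pattern is no evidence of a faulty template.

To find out, mix the free enzyme with ATP, biotin and an acceptor-tagged (AviTag) protein of, say, 70 kDa. Treat a no-template translation identically as the enzyme-free control. Probe for biotin at 70 kDa. A signal that depends on AirID means the template yields an active ligase, however empty the region near 35 kDa remains.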